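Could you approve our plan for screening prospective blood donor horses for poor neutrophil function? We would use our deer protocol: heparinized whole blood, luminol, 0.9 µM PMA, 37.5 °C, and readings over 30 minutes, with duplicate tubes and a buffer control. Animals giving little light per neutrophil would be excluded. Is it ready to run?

Your pass mark depends on a deadline set in another animal. Until enough time has passed, something slow is indistinguishable from something incapable. Sulfonamide-resistant E. coli mutants, for instance, grow so slowly on the drug that plates scored at the customary two days suggest there is no resistance.

With the deer's deadline, you would underrate your horses and could reject sound donors for responding late.

Please change it before starting. Deer peak at roughly 10–15 minutes, but horse blood in this mixture peaks at about 50–60, for unknown reasons. Take readings every 5 minutes for 90 minutes or more. As that timing rests on limited data, confirm in a few horses that the light turns downward, and keep recording any animal whose signal is still climbing before you exclude it.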